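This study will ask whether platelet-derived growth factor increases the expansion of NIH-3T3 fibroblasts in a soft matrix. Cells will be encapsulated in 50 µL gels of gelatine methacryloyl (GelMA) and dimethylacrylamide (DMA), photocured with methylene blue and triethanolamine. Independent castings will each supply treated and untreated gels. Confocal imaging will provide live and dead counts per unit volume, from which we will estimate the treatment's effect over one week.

The growth estimate depends on how many cells survive casting. DMA kills these fibroblasts, and with 4% DMA the customary room-temperature cure leaves about half the day-two viability obtained at 4 °C. An apparent growth response could then largely reflect recovery from injury. We will therefore fix preparation as follows.

All cell-laden gels will contain 4% GelMA and only 2% DMA, and will be cured at 4 °C for about ten minutes at 625 nm. Moulds and wash medium will be cooled in advance. Illumination will follow cell addition promptly, since ice does not make a delay harmless.

Before cells are committed, a blank cured this way must withstand one hour at 37 °C, showing that it has crosslinked beyond simply setting in the cold. Chilling time will be constant because it can affect stiffness in some formulations. We will report stiffness for cold-cured gels and room-temperature controls.

A short cure leaves most DMA unreacted. As an inexpensive precaution whose separate value is unknown, each gel will spend ten minutes in 3 mL of medium at 4 °C before warming in fresh medium.

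Baseline counts will come from sister gels on day one, because staining at casting overlooks delayed death. The remaining gels will then be randomly assigned to growth factor or vehicle and counted on day seven. Viability of around two-thirds at baseline is expected, recovers within a week, and will not be grounds for exclusion.

For each casting and group, expansion will equal day-seven live-cell density divided by day-one live-cell density. We will average the log ratio of treated to untreated expansion across castings and report viability beside it. If its 95% confidence interval lies above zero, we will conclude that treatment increases net expansion. Otherwise, we will report that no increase was demonstrated.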